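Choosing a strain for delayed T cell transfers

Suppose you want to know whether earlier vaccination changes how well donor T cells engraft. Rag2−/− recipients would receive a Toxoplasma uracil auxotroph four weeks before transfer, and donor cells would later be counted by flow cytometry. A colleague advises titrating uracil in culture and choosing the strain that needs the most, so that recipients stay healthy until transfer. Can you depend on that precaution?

No. Titration against a reference strain reveals whether traces of uracil rescue growth, but a high requirement has not been shown to predict safety. OMP kills C57BL/6-background Rag1−/− mice at 10^6 intraperitoneal tachyzoites without reverting. The reportedly tolerated cps1-1 needs about thirtyfold more uracil, yet persistence, inflammatory activity or experimental conditions could also explain that contrast.

1. Give your candidate, at the intended dose and route, to about four Rag2−/− and four wild-type mice. This directly tests the pairing your transfer depends on.
2. Monitor them for the entire four weeks under humane endpoints, since fatal disease can take two to three weeks.
3. Include an extra group for peritoneal counts on day 12, because a growing infection would confound engraftment. Count parasites in sick animals too.
4. Wash recovered parasites and grow them on fibroblasts for three days with and without 300 µM uracil. Growth in both calls for a new stock.
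5. If illness or rising counts occur despite intact auxotrophy, pilot a different strain or dose. If neither occurs, order the donors and vaccinate the recipients.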